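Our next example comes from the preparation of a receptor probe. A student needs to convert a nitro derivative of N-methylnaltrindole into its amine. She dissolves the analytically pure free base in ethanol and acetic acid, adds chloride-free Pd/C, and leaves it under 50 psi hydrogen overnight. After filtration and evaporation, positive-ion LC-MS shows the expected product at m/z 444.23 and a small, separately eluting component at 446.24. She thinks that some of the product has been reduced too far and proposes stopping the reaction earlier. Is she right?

You may remember that phenolic morphinans can hold a surprise when they are hydrogenated in HCl buffer. The acid can supply chlorine, giving an amine 34 Da too heavy, probably substituted on the phenol ring. The evidence for that is limited to one substrate, but it is worth checking when HCl or a hydrochloride salt goes into the bottle.

Now look at what went into this bottle. She used the free base, ethanol, acetic acid and a chloride-free catalyst. There is no chlorine source, so that concern does not apply. Her ordinary reading is the sensible one, and we can proceed as usual.

First, write down the expected ions. The amine is at 444.23, and unreacted nitro compound would be at 474.20. The hydroxylamine, which signals incomplete reduction, would be sixteen units above the amine, at 460.22. Addition of two more hydrogens gives 446.24, which matches her impurity.

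Second, make sure that the signal belongs to a different compound. The amine has a small natural isotope peak two units up, but that peak must elute with the amine. Hers has its own retention time, so it is a real byproduct. Opening of the ether bridge is a reasonable candidate, although she would need NMR to establish where the hydrogens went.

Third, repeat the reaction in the same solvent and sample it at intervals. Stop when both the nitro compound and the hydroxylamine have disappeared. If the heavier material forms before then, try a lower hydrogen pressure.

Finally, purge with nitrogen and filter through Celite, keeping the catalyst wet because it can ignite. Purify the amine, and confirm its mass and purity before attaching the linker. She has no reason to change her acid, and a shorter reaction is the right thing to try.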